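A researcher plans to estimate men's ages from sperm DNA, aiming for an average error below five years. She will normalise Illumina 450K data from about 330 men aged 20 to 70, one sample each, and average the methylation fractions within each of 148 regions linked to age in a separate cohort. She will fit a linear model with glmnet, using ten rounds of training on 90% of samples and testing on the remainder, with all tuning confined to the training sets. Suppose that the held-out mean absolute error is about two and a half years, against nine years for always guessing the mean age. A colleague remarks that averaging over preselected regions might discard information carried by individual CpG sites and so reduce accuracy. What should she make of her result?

Let's follow the sample from tube to prediction and ask whether any step could manufacture this accuracy. Semen contains some somatic cells, whose methylation differs sharply from that of sperm. Washing and somatic lysis alter that mixture, and the reducing agent needed to open protamine-packed sperm determines how much sperm DNA we recover. Variation here would mostly add noise. To explain a fall in error from nine years to two and a half, contamination would have to track age very closely, which is unlikely.

Next come bisulfite, which damages DNA as well as converting it, and the array, which adds chip, position and probe chemistry effects. These could mislead us if young and old men were processed separately, but nothing suggests that they were. Normalisation reduces such effects, and the regions were linked to age in a separate cohort, so they were not picked for quirks of these samples. Each man appears once and tuning stays inside the training sets, so the held-out error is a fair estimate.

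Now we reach the averaging. The colleague is right that it could dilute an especially informative CpG. However, neighbouring sites tend to change together, and averaging them suppresses probe noise while leaving a manageable 148 predictors for about 300 training samples. More importantly, whatever information was lost is already reflected in the measured error. That error would have to double to miss her target, and discarded information cannot make it look better than it is. At most, another model might improve on it.

So she should conclude that she has met her aim: the model predicts age to about two and a half years on average, roughly 70% less error than guessing the mean, for similar men aged 20 to 70 whose samples are processed this way. Comparing it with a single-CpG model is optional, and use in another laboratory would call for the usual external validation.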